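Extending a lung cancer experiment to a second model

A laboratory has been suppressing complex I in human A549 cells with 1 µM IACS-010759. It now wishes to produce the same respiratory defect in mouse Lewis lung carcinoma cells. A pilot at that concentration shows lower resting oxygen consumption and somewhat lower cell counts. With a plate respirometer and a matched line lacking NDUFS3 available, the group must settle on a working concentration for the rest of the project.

Titrate the drug in the new cells and select the lowest concentration that abolishes maximal, FCCP-driven respiration. The treated-to-vehicle ratio should approach zero once the rotenone/antimycin background is subtracted from both rates. Reduced resting respiration and slower growth can both accompany partial blockade. Nor is there a fixed conversion between models, since requirements may shift about twofold for one inhibitor and twentyfold for another. Concentration alone does not establish specificity. Test it by exposing the knockout for 72 hours with pyruvate and uridine, where growth inhibition relative to vehicle indicates off-target action.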